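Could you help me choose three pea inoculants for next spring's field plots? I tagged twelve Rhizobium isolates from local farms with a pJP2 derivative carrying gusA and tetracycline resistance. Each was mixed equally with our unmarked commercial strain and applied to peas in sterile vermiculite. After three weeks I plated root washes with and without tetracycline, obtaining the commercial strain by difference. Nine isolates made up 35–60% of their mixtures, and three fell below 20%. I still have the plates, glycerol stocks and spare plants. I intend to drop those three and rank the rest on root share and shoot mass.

Keep all twelve until you know whether they keep the plasmid. Despite its RK2 par genes, pJP2 is readily lost by some wild isolates, and your subtraction awards every plasmid-free cell to the commercial strain. With a retained fraction r, an equal competitor scores r/(2−r), so half retention looks like a threefold disadvantage. You could be discarding a good inoculant.

1. Grow every isolate separately without tetracycline for about 20 generations. Spread on plain medium and patch at least 100 colonies onto tetracycline. The fraction that grows is the retention in culture.
2. Put each tagged isolate alone on peas, harvest at three weeks, and repeat that test on the root wash. This is the r your ranking needs, because broth values may not hold on roots.
3. Wherever you find loss, return to the plain plates from the mixtures. Find the sensitive colonies by patching, then identify them by strain-specific PCR or genomic fingerprinting and return your isolate's colonies to its tally. Sensitivity alone cannot tell you whose they are.
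4. If typing is impossible, approximate the isolate's count as its resistant count divided by the plant r, and only then subtract from the total.
5. Rank on [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the corrected harvest and inoculum shares. Retest badly affected isolates with a chromosomal tag validated against the parent. Competing the present tagged strain against its parent would mix up loss with fitness cost.
6. Stain nodules on the spare plants. High occupancy despite low root counts suggests loss, although nodulation and colonisation can differ. Partial staining is another warning. Type the occupants of white nodules, since either strain could have formed them.

Isolates with retention near 100% on peas, probably most of yours, keep their present scores. Choose your three from the revised ranking and shoot mass.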